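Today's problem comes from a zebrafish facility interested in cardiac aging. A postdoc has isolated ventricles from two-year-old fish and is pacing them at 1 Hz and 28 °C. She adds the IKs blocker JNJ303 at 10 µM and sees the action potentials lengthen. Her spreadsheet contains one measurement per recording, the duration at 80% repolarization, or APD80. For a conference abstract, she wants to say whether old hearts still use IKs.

What can she write today? She can report prolongation that cannot be assigned to IKs. She should not even call it "consistent with IKs" or infer anything about KCNE1. Half-blocking zebrafish Kv7.1/KCNE1 takes more than ten times her concentration, so the drug is probably acting elsewhere.

Send her back to the traces. She needs APD25, APD50, APD80 and APD90, each averaged over roughly ten beats, before treatment and 10, 20 and 30 minutes into it. Time-matched controls will tell her how much is drift.

Two questions matter most. First, where was the time added? IKs block should stretch phase 3, which she estimates in each heart as APD80 minus APD25. It should also lower APD25 divided by APD80. Expect JNJ303 to do neither detectably, because its delay is already present at APD25. Chromanol 293B, which does block the fish channel, should add a few tens of milliseconds to phase 3 at 100 µM, even though its overall effect may be smaller.

Second, does the effect grow when the heart loses IKr? Shape cannot distinguish the two currents, so she applies 10 µM E4031 for half an hour, checks that duration has settled, and keeps it flowing while adding the test drug. Expect chromanol's percentage effect to roughly double and JNJ303's to stay about the same.

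Then she checks potency directly by voltage clamping oocytes expressing zebrafish Kv7.1 alone and with zebrafish KCNE1, since the heart's channels may largely lack that partner. Any activator needs the same check.

She can name IKs when shape, reserve and potency all agree. A purely early delay suggests another target, and JNJ303's is unknown. Increased calcium current is only an untested idea. These expectations rest on few hearts, so small late effects could be missed, and she should retest them before extending them to embryos or adrenergic stimulation.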